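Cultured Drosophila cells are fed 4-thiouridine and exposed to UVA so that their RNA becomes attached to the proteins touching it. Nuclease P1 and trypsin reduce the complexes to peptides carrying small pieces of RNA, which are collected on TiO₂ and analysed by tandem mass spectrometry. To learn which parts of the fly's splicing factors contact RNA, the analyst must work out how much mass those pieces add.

P1 leaves 5′-monophosphates, so begin with 4-thio-UMP, 340.0130 Da. Crosslinking removes H₂S:

340.0130 − 33.9877 = 306.0253 Da.

Stopping here can miss the commonest adduct. A crosslinked dinucleotide may break down, leaving its neighbour's phosphate behind as HPO₃:

306.0253 + 79.9663 = 385.9916 Da.

Always search both masses. That route is unproven, and the heavier form's abundance needs checking in flies. Its persistence after lambda phosphatase, which strips proteins but largely spares nucleotides, points to a phosphate on the RNA. Verify this on an aliquot, confirming that ordinary phosphopeptides decrease.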